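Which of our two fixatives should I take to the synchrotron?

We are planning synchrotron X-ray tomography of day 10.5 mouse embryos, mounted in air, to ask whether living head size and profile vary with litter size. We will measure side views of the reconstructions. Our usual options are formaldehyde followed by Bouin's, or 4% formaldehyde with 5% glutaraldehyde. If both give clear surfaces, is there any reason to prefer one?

Even the sharpest scan shows only the head that preparation has left you. Your Bouin's option can cost these unossified heads about a quarter of their linear size and alter their profile. The glutaraldehyde option shrinks them far less and limits distortion, though some can remain.

Experience differs between labs, so photograph six to ten of your embryos submerged with a scale, fresh, fixed and after scanning. Check size and shape separately before quoting living dimensions. Choose the 4% formaldehyde with 5% glutaraldehyde, in phosphate-buffered saline overnight at 4°C, for every litter.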